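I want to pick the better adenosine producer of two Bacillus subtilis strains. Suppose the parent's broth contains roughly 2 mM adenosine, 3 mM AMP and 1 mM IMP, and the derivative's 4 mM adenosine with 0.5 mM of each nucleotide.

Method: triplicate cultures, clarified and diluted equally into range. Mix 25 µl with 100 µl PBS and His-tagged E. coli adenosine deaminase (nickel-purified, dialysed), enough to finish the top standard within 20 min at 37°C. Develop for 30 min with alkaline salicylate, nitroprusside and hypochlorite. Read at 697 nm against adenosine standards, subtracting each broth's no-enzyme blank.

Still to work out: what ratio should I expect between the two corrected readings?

My standards contain only adenosine, while the broths also contain unequal amounts of nucleotides. Any ammonia released from those would be enzyme-dependent, so the blanks wouldn't remove it. If all the AMP reacted, I'd get 4.5 against 5, reversing the ranking.

Is that plausible? IMP has no amino group to lose, and E. coli adenosine deaminase discriminates strongly against phosphorylated substrates. AMP would first need a phosphatase, either from the broth or contaminating the enzyme. Erasing the difference would take about 80% conversion, while 5% would only lower the ratio to about 1.9. With nickel-purified enzyme, diluted broth, a short incubation and plenty of phosphate to inhibit common phosphatases, I'd expect very little.

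The broths may also differ in ammonium, but each has its own blank, so that cancels while the total absorbance stays in range. Differences in colour yield wouldn't cancel, but similar broths, equally diluted and then diluted fivefold again in buffer, are unlikely to differ by more than a modest fraction.

I'd expect a derivative-to-parent ratio of about 2, reflecting 4 mM against 2 mM adenosine, and I'd pick the derivative.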